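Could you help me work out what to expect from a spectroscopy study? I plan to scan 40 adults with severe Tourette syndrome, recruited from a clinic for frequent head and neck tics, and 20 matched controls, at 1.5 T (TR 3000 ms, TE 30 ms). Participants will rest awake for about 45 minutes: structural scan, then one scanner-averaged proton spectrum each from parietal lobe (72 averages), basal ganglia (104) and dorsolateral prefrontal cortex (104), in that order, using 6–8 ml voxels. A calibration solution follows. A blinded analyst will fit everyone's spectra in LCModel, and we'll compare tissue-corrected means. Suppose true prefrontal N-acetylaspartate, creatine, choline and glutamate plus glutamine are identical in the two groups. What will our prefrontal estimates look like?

Equal concentrations give equal estimates only if both groups yield comparable spectra. These patients are selected for frequent head and neck tics, and the prefrontal acquisition takes about 5.2 minutes at the end of a 45-minute session, when sustained suppression is unlikely. Movement will therefore differ systematically between groups.

Movement changes phase and frequency between transients and disturbs the shim, particularly near the frontal sinuses. Averaging on the scanner without realignment then broadens the peaks and partly cancels the signal. LCModel accommodates moderate broadening but cannot recover cancelled signal, and the stationary calibration solution suffers no matching loss. As a rough illustration, phase scatter of 25 degrees removes about 10% of the signal, enough to resemble a disease effect. Blinding cannot prevent this bias, and fitting everyone's spectra retains the worst cases.

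The voxel may also shift relative to the much earlier structural scan, making tissue correction inaccurate or admitting scalp lipid. This adds error, although its direction is less predictable.

The patients' prefrontal estimates will most likely be lower and more scattered, potentially showing false deficits in N-acetylaspartate, creatine and choline. Glutamate plus glutamine will be least reliable and could shift either way. Individual transients should be saved for frequency and phase correction and rejection of corrupted averages, with region order counterbalanced and voxel position rechecked. Linewidth and signal-to-noise criteria should be set beforehand, and any group difference should persist in quality-matched spectra before it is attributed to neurochemistry.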